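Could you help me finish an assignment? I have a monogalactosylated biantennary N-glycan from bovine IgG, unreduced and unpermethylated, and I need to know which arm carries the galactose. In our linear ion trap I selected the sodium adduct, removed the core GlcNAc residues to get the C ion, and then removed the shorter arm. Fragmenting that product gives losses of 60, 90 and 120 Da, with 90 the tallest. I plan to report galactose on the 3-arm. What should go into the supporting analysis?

These losses arise mainly from cleavage across the reducing sugar, here the branching mannose. Their proportions reflect both its remaining linkage and how the ion was made. A 1→6 linkage normally gives 60, 90 and 120 Da losses near 5:3.5:1, but gives about 4:6:1 when the 3-arm was removed last. You removed an arm last, so either isomer would make 90 the tallest.

1. Measure all three intensities. Report the 3-arm only if the 90 Da loss is at least five times each of the others.
2. Otherwise, compare them with 4 : 6±1 : 1±0.5, which indicates a longer 6-arm. Do not subtract the ordinary pattern, because that invents a 1→3 share of roughly 30%.
3. Return to the intact glycan, remove the shorter arm first and the core last, and fragment again. A longer 6-arm should shift to about 5:3.5:1.
4. Suspect a mixture if the 90 Da loss exceeds its route's range without reaching fivefold dominance. Even a good match cannot exclude a minor isomer.

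The evidence behind these ratios is narrow, so verify them with a known standard on your trap.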